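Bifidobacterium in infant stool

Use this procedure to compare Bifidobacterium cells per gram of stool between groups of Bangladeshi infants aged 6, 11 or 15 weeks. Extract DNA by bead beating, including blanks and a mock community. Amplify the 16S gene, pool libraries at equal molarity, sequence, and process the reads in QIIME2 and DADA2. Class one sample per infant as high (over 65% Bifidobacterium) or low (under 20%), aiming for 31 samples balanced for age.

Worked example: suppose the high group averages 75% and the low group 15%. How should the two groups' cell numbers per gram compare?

Dividing 75% by 15% gives five, but that is a ratio of shares of 16S reads. Cells per gram also depend on the total bacterial load, which this procedure discards: PCR and equimolar pooling give each sample a similar read count regardless of how many bacteria it contained. Blanks and a mock community reveal contamination and taxonomic bias but cannot restore that scale.

A fivefold difference in cells would require equal average loads. That is unsafe in young infants, whose loads can vary tenfold or more with stool water, feeding, antibiotics and colonisation, even at the same age. For illustration, 75% of 10^10 cells per gram and 15% of 5 × 10^10 are both 7.5 × 10^9. Conversely, if Bifidobacterium grows on top of an unchanged population of other bacteria, the same percentages imply a seventeenfold difference. Differences in 16S copy number add a smaller distortion, roughly twofold or less.

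The high group therefore has five times the relative abundance, but the ratio of cells per gram cannot be determined from these data. It is plausibly higher in that group, by an unknown factor. Measuring it requires weighed stool with either a known whole-cell spike-in before extraction or calibrated Bifidobacterium qPCR, corrected for recovery and copy number.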